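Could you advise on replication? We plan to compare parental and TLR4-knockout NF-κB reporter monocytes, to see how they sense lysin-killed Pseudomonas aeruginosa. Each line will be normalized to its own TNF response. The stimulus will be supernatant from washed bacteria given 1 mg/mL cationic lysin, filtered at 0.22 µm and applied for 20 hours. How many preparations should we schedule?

Unequal reporter strength is the usual concern, but your TNF normalization addresses it. What affects the schedule is that you discard a fraction before measuring. If the target is in that fraction, every replicate repeats the loss. In worm extracts, a debris spin can remove membrane-bound proteins and make them look reproducibly scarce. Your filter could similarly leave both lines silent, hiding any contribution from TLR4 however often you repeat the experiment.

Filtration can remove all detectable NF-κB activity from such supernatant, possibly because it resides in aggregates with the lysin. I would start with three independent preparations, tested unfiltered at several dilutions in triplicate, and let their scatter decide whether you need more. Allow an extra night for each, to plate 100 µL with the lysin neutralized and confirm no colonies at 37°C. Include matched filtrate as a comparison, but judge TLR4 from the unfiltered wells.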